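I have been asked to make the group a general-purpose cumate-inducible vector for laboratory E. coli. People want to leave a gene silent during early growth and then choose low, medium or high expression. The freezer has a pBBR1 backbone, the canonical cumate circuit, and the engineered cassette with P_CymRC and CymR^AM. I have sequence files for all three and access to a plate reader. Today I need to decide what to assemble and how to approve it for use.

The natural first move is to transfer the engineered cassette unchanged, since evolved sounds better. But its repressor's S110G and A171V substitutions bring sensitivity at a price: on pBBR1, more leak and fewer useful intermediate doses. Nobody here needs that sensitivity.

So I will keep the cassette, with P_CymRC and the codon-optimized gene, and put back both Ser110 and Ala171. That should be tighter than even the canonical circuit. The evidence covers just one backbone, so I will run both parents beside it on ours.

My GFP plate needs solvent-only wells and a series from a few micromolar to roughly 200 µM cumate, extended until output levels off. I will divide blank-subtracted fluorescence by blank-subtracted OD600, then consider floor, ceiling and graded span separately.

Dark wells will not prove silence. I need a western blot, followed by an enzyme reporter compared with an enzyme-free strain. Troublesome residual activity would send me to single-copy integration and retesting. Anyone studying physiology also gets empty-circuit and circuit-free plasmids to run with and without cumate.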